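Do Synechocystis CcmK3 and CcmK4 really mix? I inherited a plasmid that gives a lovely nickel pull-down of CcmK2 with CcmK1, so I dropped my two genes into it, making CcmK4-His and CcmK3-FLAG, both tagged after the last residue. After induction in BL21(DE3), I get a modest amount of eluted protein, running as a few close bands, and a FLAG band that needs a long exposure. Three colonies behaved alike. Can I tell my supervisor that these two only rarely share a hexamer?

Best answer: Your FLAG band arises only when partner travels with soluble bait that still has its His tag, so it reflects the constructs as well as the mixing. Two C-terminal tags suit CcmK1 and CcmK2, but underreport your pair. C-terminally tagged CcmK4 gives multiple bands, probably through proteolysis, and its recovery drops when CcmK3 is present.

Move His to the N-terminus of CcmK4 and leave FLAG on the C-terminus of CcmK3. Don't move both, because same-end tagging also weakens the signal. Alongside, co-express His-tagged and FLAG-tagged CcmK4 to see what efficient mixing looks like. Check that intact bait was recovered before reading the blot.

Expect mostly CcmK4 on the stained gel and a clear FLAG band below the control's intensity, since the eluate contains pure CcmK4 hexamers plus mixed ones, usually with a single CcmK3.

The evidence for this arrangement is qualitative and the same-end effect is unexplained, so run your old plasmid in a neighbouring lane. If you move to other paralogs, try all four position combinations against that kind of control before settling on one.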